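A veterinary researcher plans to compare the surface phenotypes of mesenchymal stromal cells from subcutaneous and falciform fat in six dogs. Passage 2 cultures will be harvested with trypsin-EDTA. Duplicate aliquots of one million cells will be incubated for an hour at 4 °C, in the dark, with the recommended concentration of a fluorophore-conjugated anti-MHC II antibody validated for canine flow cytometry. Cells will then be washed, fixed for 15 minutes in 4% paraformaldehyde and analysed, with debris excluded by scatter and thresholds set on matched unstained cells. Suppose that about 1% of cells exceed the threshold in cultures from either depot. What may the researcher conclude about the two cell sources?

A conjugated antibody marks cells by binding its epitope on their surface, so fluorescence above background reports surface MHC II. Staining in the cold limits internalisation, and fixing afterwards holds the bound antibody in place.

A nearly negative result does raise the question of whether the antibody bound at all. For that to explain the result, it would have to miss the canine protein or be defeated by the protocol. However, it is validated for canine flow cytometry and used at the recommended concentration, an hour is ample for binding, and the epitope meets no fixative beforehand. MHC II also generally survives routine trypsin harvesting. Failed staining is therefore unlikely, and the low reading is what unstimulated mesenchymal stromal cells normally give.

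The researcher may conclude that passage 2 cells from both subcutaneous and falciform fat are essentially negative for surface MHC II, since 1% is about the background expected with a threshold set on unstained cells. Under these culture conditions, the two sources are alike for this marker.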